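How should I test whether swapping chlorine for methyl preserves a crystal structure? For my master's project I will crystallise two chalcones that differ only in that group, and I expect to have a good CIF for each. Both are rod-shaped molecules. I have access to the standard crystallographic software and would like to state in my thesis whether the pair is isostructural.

Use both XPac and a 20-molecule Mercury packing overlay (molecular differences allowed, tolerances of 20% and 20°), and inspect the matches yourself. XPac's 3-D verdict can rest on alternate molecules, and Mercury's default 15 can fit within one double layer of rods, hiding different stacking. Move up to 30 if your cluster stays inside that layer. This works as a practical approach for chalcones, though those sizes may not always suffice. Say "isostructural" when XPac leaves no molecule out and the complete overlay visibly coincides beyond a double layer.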